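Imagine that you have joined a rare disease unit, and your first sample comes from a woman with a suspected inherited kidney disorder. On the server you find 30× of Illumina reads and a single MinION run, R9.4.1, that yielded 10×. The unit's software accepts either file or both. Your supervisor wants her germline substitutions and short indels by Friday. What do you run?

R9.4.1 reads often miscount repeated bases, and ten of them are too few to settle on the right count reliably. Thirty Illumina reads usually give a clear answer already. Feed in both, and you have surrounded that answer with weak, conflicting candidates. You might expect a neural network to ignore them, but it can be misled even after training on this very coverage mix. Expect something like three times the error, with indels hit hardest.

So measure each platform's depth first, and for this woman, run Illumina by itself. If her short reads were under about 15×, you would combine, because even thin Nanopore coverage then fills real gaps. If her long reads were near 30×, combining could improve SNPs and duplicated regions, although you would still prefer Illumina for genome-wide indels.

Not every lab sees the same pattern, so test it. Take a truth genome left out of training, thin it to her depths, and call it from each platform and from both. For SNPs and indels in turn, divide the joint 1 − F1 by that of the better single platform. Combine only when the answer is under one.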